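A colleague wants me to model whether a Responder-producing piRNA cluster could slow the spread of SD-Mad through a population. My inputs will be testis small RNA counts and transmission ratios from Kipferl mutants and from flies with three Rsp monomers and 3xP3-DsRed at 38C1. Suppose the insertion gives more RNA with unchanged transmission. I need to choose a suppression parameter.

Setting suppression to zero would build a marker artifact into every simulation. This insertion does weaken SD-Mad, but DsRed hides that effect while the small RNAs remain overexpressed.

I cannot simply substitute the Kipferl ratios. They can corroborate the effect only if replicated sequencing finds extra Rsp small RNAs in testes of that same genotype.

I will request Cre excision of the marker through flanking loxP sites, PCR confirmation that only the marker was lost, and fresh drive crosses. Those transmission ratios will set my parameter.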